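Seeing a drug dissolve beautifully in standard simulated intestinal fluid, you might conclude that it will be well absorbed after a meal. But if it's held in an acid-resistant polymer, the lower pH of a fed monkey's gut can stall release, probably leaving time for crystals to form.

Mass spectrometry offers the opposite mistake. A peptide with more charges than basic residues can look hard to detect at the standard collision energy, yet yield strong fragments at about half that. Probably an unanchored proton helps it split. Both times, we take behaviour at one setting for a fixed property.

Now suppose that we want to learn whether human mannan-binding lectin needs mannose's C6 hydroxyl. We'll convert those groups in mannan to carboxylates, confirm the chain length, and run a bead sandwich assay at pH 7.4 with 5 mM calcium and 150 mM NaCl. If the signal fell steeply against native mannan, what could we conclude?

Notice that modifying something can also move the conditions under which it works best. Test it only under the original's conditions, and those two effects are mixed. Our derivative is the misjudged peptide, and calcium stands where pH and energy stood. We'd risk overrating that hydroxyl.

We could conclude only that the derivative performs worse in this buffer. At 5 mM, calcium can understate its relative binding despite vastly outnumbering the carboxylates. Using 30 mM or more restores part of the signal, though the mechanism is unresolved. So titrate both polymers at 5, 30 and 100 mM, maintained throughout, and find where their gap stops closing. Report only that remainder as loss that calcium cannot reverse, without assigning it to a single contact.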